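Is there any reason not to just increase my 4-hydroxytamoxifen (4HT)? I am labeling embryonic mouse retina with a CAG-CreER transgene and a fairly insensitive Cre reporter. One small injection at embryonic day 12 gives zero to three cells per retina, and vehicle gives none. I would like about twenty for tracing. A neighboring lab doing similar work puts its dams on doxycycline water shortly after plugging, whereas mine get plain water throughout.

Go ahead and increase it. Early doxycycline matters when CreER is under a Tet-responsive promoter, which can lose inducibility if left idle in the early embryo. In that case, more 4HT will not help. Your CreER is driven by CAG without Tet control, so that window does not apply and plain water is fine.

Keep the injection day fixed, try a few higher doses within your approved range across several litters, and retain the vehicle controls. Choose whichever dose gives the most retinas with well-separated, traceable cells.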